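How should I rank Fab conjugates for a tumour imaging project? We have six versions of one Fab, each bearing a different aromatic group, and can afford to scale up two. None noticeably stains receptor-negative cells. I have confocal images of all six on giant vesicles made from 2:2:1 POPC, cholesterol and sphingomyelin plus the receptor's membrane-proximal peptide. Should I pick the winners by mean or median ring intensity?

Either statistic could select your greasiest conjugates. Aromatic groups can draw a Fab onto naked bilayers without any epitope, especially when cholesterol is plentiful. Your clean cells don't exclude this, because their sugar coat probably shields the lipids. Give the vesicles a substitute coat before ranking anything.

Make peptide-free batches with 0 to 5 mol% DSPE-PEG2000, holding the other lipids at 2:2:1. Find the stickiest candidate on the uncoated batch, then run it across the series at your working concentration. Divide equatorial ring intensity by background for at least 20 vesicles per batch. Take the smallest PEG content that makes it indistinguishable from unconjugated Fab. Expect around 2–3 mol%, although that guidance rests on just one Fab with two modifications.

Now compare all six and the parent on coated vesicles with no peptide, intact peptide, or peptide whose key residues are changed to alanine. Rank by intact-peptide signal among candidates that leave both controls dark. Confirm your two favourites on receptor-positive and receptor-negative cells before scaling up, since vesicle affinities need not carry over.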